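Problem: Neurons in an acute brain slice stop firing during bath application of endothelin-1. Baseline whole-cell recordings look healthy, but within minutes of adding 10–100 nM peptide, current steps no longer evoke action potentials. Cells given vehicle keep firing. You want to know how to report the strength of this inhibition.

Nanomolar endothelin-1 is reaching tissue that still contains contractile vessels. From about 1 nM, they constrict, recordings destabilize and spikes can vanish, so silence does not demonstrate neuronal receptor signaling. Vehicle constricts nothing and cannot control for this. Repeat in fresh slices at 200 pM or less while imaging a nearby large vessel. Use the highest dose that leaves it unchanged and holds series resistance within 15% of baseline for 30 minutes. Any inhibition should be partial. This limit rests on sparse mouse amygdala evidence, so confirm it in your tissue.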